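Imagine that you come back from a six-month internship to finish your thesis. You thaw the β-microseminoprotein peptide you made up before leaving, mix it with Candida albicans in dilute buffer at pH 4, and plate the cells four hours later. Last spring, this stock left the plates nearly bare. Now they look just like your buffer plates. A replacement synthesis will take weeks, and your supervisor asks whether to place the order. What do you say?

You ask for one more assay, because those plates cannot distinguish damaged peptide from inhibited peptide. Calcium binds this molecule and switches off killing. You added none, of course, but whatever was already bound came along from the stock tube, and acidity does not guarantee its release.

So premix the peptide with EDTA, mole for mole, say 25 micromolar of each. Run that beside EDTA alone, because a chelator can hold back fungi by itself. Repeat your original two tubes as well, and include known active peptide with EDTA. Replicate everything, keeping pH 4 and four hours at 37°C.

Now divide the colonies from peptide plus EDTA by those from EDTA alone, subtract from one, and multiply by a hundred. If that percent killing approaches what fresh peptide gives, keep your stock and write "needs EDTA" on it. If it doesn't, try twice the EDTA, with its own control, before giving up.

I should add that calcium's role in storage losses is inferred, and we don't know how complete recovery is. You have to measure it for your stock.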